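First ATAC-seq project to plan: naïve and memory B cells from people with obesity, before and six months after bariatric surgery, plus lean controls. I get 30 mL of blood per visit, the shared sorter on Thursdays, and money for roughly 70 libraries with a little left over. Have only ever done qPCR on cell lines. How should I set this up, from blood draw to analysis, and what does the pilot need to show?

I would freeze PBMCs at every visit, then sort and transpose each person's paired samples together. That frees blood draws from Thursdays and keeps batch separate from the surgery effect.

1. Allocate 6 libraries to the pilot, 48 to twelve patients (two visits, two subsets), and 16 to eight age- and sex-matched controls. Recruit about sixteen patients to cover dropout, and confirm that the budget includes sequencing.

2. Draw baseline blood before the preoperative diet, at a consistent time, recording medication, diabetes, infections and vaccinations. Isolate PBMCs by Ficoll within four hours, freeze slowly at 10 million per vial in FBS with 10% DMSO, and store in liquid nitrogen. Expect 30 to 50 million.

3. Thaw one or two patient pairs plus a control each Thursday. Sort live CD19+ singlets into IgD+ CD27− naïve and CD27+ memory cells, excluding CD3+, CD14+ and CD38-bright cells. Record the switched fraction of memory, since shifts can mimic chromatin changes. Sorting switched memory alone is cleaner if yields allow. Freeze spare naïve cells from each sort for receptor sequencing.

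4. Run Omni-ATAC immediately on a fixed input, say 20,000 cells, transposing for 30 minutes at 37°C. The pellet is nearly invisible, so mark its expected position. Set amplification by qPCR, usually 8 to 12 cycles in total.

5. Sequence about 40 to 50 million read pairs per library, mixing groups across runs.

6. Process with nf-core/atacseq, then analyse each subset in DESeq2 with donor and visit in the model. Compare with lean controls separately, where you will have less power. Compare V gene mutation in the spare cells across groups and visits, since differing memory contamination could mimic changes in naïve cells.

For the pilot, practise on spare cells, then sequence both subsets from one donor fresh and frozen, and from a second donor frozen, ideally someone with obesity. You want viability above 80% after thawing, purity above 95%, enough memory cells, a nucleosomal fragment pattern, TSS enrichment above 7 by ENCODE's GRCh38 method, and over 20% of reads in peaks. Samples should cluster by subset regardless of freezing. If memory cells run short, validate 10,000 cells and use that throughout.

Also check that the pilot's naïve V genes are essentially unmutated, since reanalysis cannot reveal IgD+ CD27− memory cells. Their frequency is uncertain, but often low. Consider extra CD20, CD21 and CD24 gates only if you find substantial contamination, as they cost cells and are unproven on a sorter.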